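Inside a newborn gerbil's cochlea runs a single row of inner hair cells. Deliver a gene under the supposedly neuron-specific synapsin promoter, and most of that row can light up, possibly because the local dose is high. Ordinary thin sections catch so few hair cells that you could easily miss it.

Now take mouse skin. A standard tool for deleting genes in vessel linings relies on the gene Cdh5. Cells that wrap nerves express it too, so vessels can get the credit for their work. The biology differs, but both tools earned the word "specific" before everything they marked had been examined.

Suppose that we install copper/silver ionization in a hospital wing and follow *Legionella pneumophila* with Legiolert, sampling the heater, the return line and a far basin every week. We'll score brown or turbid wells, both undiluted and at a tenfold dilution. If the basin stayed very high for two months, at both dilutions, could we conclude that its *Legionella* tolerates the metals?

Notice that we have only one way of recognising our target, and we haven't asked who else lives there. When bystanders share a label, their properties get assigned to the target. The changed well is our label, and other bacteria in the basin's pipe are our hair cells and nerve sheaths. We could overcount *Legionella* and attribute another species' survival to it. Wouldn't two months of agreement protect us? No, because a resident turns up every week, and diluting it doesn't identify it.

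Legiolert false positives really can dominate one outlet while another point in the same system gives true ones. So before any tray is thrown out, pick positive wells at random, large and small, sample them under BSL-2 containment, and run species-specific PCR. If some fail, test the others and recalculate, or call the tray unquantifiable. Only with confirmed counts should you say anything about the metals.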